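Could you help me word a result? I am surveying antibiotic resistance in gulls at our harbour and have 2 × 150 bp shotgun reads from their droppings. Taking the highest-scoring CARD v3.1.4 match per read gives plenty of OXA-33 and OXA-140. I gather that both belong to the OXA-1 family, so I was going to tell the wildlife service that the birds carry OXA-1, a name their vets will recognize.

Your evidence points to OXA-4. Align those two references against the family and you will see that both are shortened copies of that allele, filed under separate names. Pool their reads as one gene. Then assemble each sample, compare the complete gene with full-length alleles, and check that mapped reads support the bases separating OXA-4 from OXA-1 and other relatives. Until that is done, tell the vets you found "one OXA-1 family gene, probably OXA-4, based on matches to the partial entries OXA-33 and OXA-140."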